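What does a count of one conceal? In disinfectant testing, bacterial viruses are counted by the holes they make in a layer of bacteria. Polymeric biguanide can bunch intact viruses together, and each bunch makes one hole, so survivors are mistaken for casualties.

In cell imaging, the protein parkin is tracked as it gathers on damaged mitochondria. Some cells collect it into one or two large spots, which an inhibitor can shrink without changing their number. In both cases, the tally ignores what each object contains.

**Worked case**

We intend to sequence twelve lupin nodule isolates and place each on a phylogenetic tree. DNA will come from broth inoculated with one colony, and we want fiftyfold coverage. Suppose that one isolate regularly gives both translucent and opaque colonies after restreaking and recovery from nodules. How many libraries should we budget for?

One library per colony assumes one genome per colony. Yet a colony, like a hole or a bright spot, may have several contributors. Soybean nodule bacteria can remain paired through both procedures, probably by sticking together, and lupin bacteria might too. That library would then blend two genomes or largely miss the slower grower. Better imaging helps in the other cases, but here we need separate living lines.

Budget provisionally for thirteen, because persistent forms may be two organisms and cannot be taken as dimorphism. Before extracting DNA, vortex a colony of the variable isolate in sodium deoxycholate buffer for five minutes at the highest setting. Test several weak concentrations against buffer alone, since killing a partner would imitate success. Grow dilution plates for a week or longer, and check that picked colonies breed true. Fingerprint three cultures of each line, and give every stable, distinct line its own library.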